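Fluorescein labelling is meant to reveal how much porous silica a sample contains. Coating the particles with the polymer PEG-PEI, however, suppresses much of their glow, possibly by holding protons near the dye, so coated particles are undercounted.

Fluorescent proteins are meant to reveal promoter activity. In yeast, mating pheromone causes an unexplained general rise in reporter per cell, which can conceal a promoter's repression. The mechanisms need not be related, but each treatment alters the measuring tool.

**Worked case**

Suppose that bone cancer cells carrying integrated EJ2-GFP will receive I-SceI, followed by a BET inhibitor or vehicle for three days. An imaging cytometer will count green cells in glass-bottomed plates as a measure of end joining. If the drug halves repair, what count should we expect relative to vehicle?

Here too the tool is exposed to the treatment, so signal and process may part company. As pheromone can hide repression, the drug could hide its own inhibition. Expect half the count only if background stays small and constant. The BET inhibitor birabresib produces GFP without nuclease in glioblastoma EJ2-GFP cells, by an uncertain route. If that carries over, the count could approach vehicle and suggest intact repair.

Settle this for each drug and reporter line by imaging drug and vehicle wells without I-SceI, at matching dose and duration. If background increases appreciably, treat the count as confounded. Measure repair afresh with pre-cut, non-replicating plasmids, 24 hours after transfection, relative to intact plasmids given the same treatment.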